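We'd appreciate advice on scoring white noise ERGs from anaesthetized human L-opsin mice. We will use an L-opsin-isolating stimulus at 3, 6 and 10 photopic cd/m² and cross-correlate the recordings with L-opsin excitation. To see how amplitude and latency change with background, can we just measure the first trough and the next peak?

Yes, you can. The trouble at these luminances arises with rod-isolating stimuli, which give an inverted, cone-like response in this line, although labs differ and anyone following rods should check their own setup. Your stimulus drives the cones directly, and those responses have normal polarity.

Confirm as usual that each impulse response repeats and stands above noise. Then measure the trough from baseline and the peak from the trough, note both latencies, and include all three backgrounds in your cone curves.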